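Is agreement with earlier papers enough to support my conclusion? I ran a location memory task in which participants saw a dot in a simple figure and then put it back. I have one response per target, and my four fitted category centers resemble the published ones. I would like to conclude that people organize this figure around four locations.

No. Models told to find four centers will agree on four even when there are more. They can also misplace centers by averaging adjacent regions, and relocating them to the corners leaves the number untested. Describe your count as imposed and possibly too low.

To measure it, let errors accumulate through serial reproduction. Launch around 500 chains from uniformly random dots. Allow one second of viewing and one of delay, then collect the response with the figure randomly repositioned. Each response becomes a new participant's target. Repeat about 20 times, continuing until the distribution settles.

Turn the last positions into a density using Gaussian kernels about 0.025 of image size wide. You should anticipate strong and weak regions toward edges and vertices, some of them elongated. Accept peaks only if they recur in each half of the chains and under different smoothing. Check that neighboring errors align beyond chance, since precise but unbiased responses can cluster too.

Give exposure time and kernel width with your conclusion, as either can change the count.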